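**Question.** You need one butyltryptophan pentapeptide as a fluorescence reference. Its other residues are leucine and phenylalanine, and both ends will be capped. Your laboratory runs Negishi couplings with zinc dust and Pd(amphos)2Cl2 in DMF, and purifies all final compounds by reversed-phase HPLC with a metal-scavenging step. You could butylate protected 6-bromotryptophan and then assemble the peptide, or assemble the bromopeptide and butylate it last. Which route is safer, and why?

**Model answer.** Quenching of fluorescence by residual palladium is the obvious concern, but both routes end with scavenging and HPLC, so it hardly separates them. What does differ is the size and greasiness of the molecule that must dissolve for the key step. As a substrate becomes less soluble, less is available for the intended reaction, and side reactions probably claim more of it.

The protected amino acid couples well in DMF. The finished hydrophobic pentapeptide may dissolve poorly, and such peptides tend to stall and debrominate. Late butylation could thus turn the most valuable intermediate into ordinary tryptophan peptide, which is itself fluorescent.

With the laboratory's existing conditions, it is safer to butylate the amino acid first, in neat DMF. If the late route is ever needed, its solvent should be changed, since heat and extra reagents can't be relied on to save it. Start with anhydrous 3:2 DMF/DMSO, check that the peptide dissolves, and compare 3:1 if material allows. DMSO is compatible with the coupling, but does best as the smaller share. Stir under argon at 40 °C for 24–48 hours, aiming for less than 10% debromination.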